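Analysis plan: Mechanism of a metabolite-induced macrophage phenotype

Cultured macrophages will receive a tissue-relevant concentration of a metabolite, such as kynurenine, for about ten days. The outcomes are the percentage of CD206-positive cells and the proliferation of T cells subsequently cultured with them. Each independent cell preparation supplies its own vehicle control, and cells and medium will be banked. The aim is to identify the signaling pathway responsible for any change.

Most investigators would begin by antagonizing the metabolite's known receptor. That cannot identify the active molecule, since ten days gives cells ample time to make others. For kynurenine, the likely mediator is macrophage-made quinolinate.

Our primary analysis will therefore compare vehicle, precursor and equimolar product, each with conversion intact or blocked. For kynurenine, the block will be kynureninase knockout or the kynurenine 3-monooxygenase inhibitor UPF648. Within each preparation and block condition, we will calculate:

Effect = percentage CD206-positive with treatment − percentage CD206-positive with matching vehicle.

We will infer mediation if the block removes the precursor's effect, spares the product's effect and lowers product formation measured by mass spectrometry. An earlier response to the product and matching changes in T-cell suppression will count as support. If no product forms, or the precursor works despite a verified block, we will favor direct signaling or another branch.

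Receptor experiments will follow. For quinolinate, we will test the proposed NMDA receptor, Foxo1 and PPARγ route, including knockdown because the receptor evidence comes mainly from drugs.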